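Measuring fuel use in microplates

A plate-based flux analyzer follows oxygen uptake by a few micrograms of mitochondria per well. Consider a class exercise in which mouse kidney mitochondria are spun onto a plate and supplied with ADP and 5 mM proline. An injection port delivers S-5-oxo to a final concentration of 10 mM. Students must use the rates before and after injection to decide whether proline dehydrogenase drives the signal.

Expect little change from this injection, even when the enzyme is active. S-5-oxo is tissue dependent: a dose that suppresses proline respiration in mouse liver mitochondria largely spares kidney, for unknown reasons. A flat trace therefore cannot exclude the enzyme.

Load the ports instead with tetrahydro-2-furoic acid (THFA), which works in either tissue, to reach 2, 5 and 10 mM cumulatively. Keep proline constant and compare against vehicle wells. Stepwise inhibition implicates proline dehydrogenase. The supporting evidence is limited, so verify the pattern by giving liver and kidney wells each compound separately.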